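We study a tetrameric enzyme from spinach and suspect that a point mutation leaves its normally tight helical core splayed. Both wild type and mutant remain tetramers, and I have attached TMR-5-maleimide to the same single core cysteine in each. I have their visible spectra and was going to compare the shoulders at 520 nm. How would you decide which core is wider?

Compare their fluorescence anisotropies at matched labeling, around 0.5 dye per subunit. Nearby dyes trade energy (homo-FRET) and lose polarization, so the wider core should read higher. Trust this only if the variants agree at 0.05–0.1 dye per subunit and all samples have matching lifetimes, since altered mobility or quenching also shifts anisotropy.

Your shoulder measures stacking, which requires these short-tethered dyes to reorient. A splayed, looser core could therefore show more of it. Precedent is slim, so treat the shoulder as a fingerprint and test it against known conformations.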